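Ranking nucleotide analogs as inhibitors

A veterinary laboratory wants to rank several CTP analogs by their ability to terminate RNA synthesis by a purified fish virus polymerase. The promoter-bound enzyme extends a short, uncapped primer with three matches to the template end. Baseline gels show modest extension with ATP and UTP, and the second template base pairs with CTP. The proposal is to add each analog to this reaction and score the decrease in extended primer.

A decrease cannot be interpreted until the primer is shown to tolerate ordinary CTP. If the enzyme holds base 2 rigidly at +1, the site for the incoming nucleotide, a third match leaves the primer poorly seated despite its greater predicted stability. CTP may then abolish extension, probably by occupying that site. An analog could do likewise and be ranked as a strong terminator without ever entering a chain.

First locate +1 in a pre-initiation structure and end the primer opposite it, or compare two-base and three-base overlaps on the same primer body. Run ATP and UTP alone, then add CTP, then use all four NTPs. Shorten any overlap whose product disappears. This check matters because the competition model rests on qualitative evidence from one enzyme. An empty no-primer lane cannot replace it, since binding need not produce RNA. If all lanes are blank, test activity with a dinucleotide matching the first two bases.

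Only then rank the analogs, looking for stalled products at or after their incorporation sites. Assign each band using length = primer length + last position copied − overlap.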